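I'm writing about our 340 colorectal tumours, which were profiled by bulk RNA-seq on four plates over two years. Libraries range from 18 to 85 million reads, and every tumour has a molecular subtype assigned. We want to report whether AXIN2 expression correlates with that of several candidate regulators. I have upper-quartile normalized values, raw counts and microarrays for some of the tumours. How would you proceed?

Start by finding out whether your normalized genes still track library size. Many counts do not grow in proportion to it, so upper-quartile scaling can leave or introduce trends that produce a convincing correlation or flatten a real one. This can escape PCA, and deserves particular attention if depth changed over those two years.

1. Calculate log library size, L, from the filtered raw counts. Correlate every normalized gene with L using Spearman's method. Roughly 95% should sit within ±2/√340, about ±0.11.
2. Plot AXIN2 and each candidate against L. Compare each pair's correlation with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)], which holds L constant.
3. If dependence is negligible, use your current values. Otherwise, correct gene by gene. Your subtypes allow RUV-III, with replicate sets made by separately averaging the three largest and three smallest libraries in each subtype and plate having at least 12 tumours. Supply log raw counts and control genes, starting with housekeeping genes, and remove the fewest factors that clear the trends.
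4. Verify that subtypes remain distinct, because correction can remove biology linked to depth. Confirm the pairs on your microarrays, and assess tumour purity separately.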